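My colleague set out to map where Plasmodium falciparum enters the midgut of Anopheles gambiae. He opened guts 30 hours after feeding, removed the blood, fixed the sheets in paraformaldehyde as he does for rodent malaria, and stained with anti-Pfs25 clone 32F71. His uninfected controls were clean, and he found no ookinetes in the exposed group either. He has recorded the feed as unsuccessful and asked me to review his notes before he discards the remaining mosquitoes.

The detail that matters is that 32F71 was applied after paraformaldehyde. This clone apparently does not recognise ookinetes fixed that way, so heavily infected guts can look empty. Clean uninfected controls cannot expose the problem, because they are blank whether or not the antibody binds.

He should keep the remaining mosquitoes. At 56–62 hours, he can stain some intact, unfixed guts with FITC-32F71 in PBS without detergent and image them promptly within containment. Green-rimmed bodies on the basal surface, or plentiful oocysts in the rest on day 10, would show that the feed worked and detection failed.

Before repeating the experiment, he should split known infected bloodmeals and compare unfixed with fixed staining, since the evidence against fixation is limited. For the map itself, he should collect blood-filled guts at 28–32 hours, cut complete, oriented 2 µm serial sections and stain with Giemsa, following parasites between sections to count each once. Sheets are an option only after another antibody or preparation has been validated on them.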